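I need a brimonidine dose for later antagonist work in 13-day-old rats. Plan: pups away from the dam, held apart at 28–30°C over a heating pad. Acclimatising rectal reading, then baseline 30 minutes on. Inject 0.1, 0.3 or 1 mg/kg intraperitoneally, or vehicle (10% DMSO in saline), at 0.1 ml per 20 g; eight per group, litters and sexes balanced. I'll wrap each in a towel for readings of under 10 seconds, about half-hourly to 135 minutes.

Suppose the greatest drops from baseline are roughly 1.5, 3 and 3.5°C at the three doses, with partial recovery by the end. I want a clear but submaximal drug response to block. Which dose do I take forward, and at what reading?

Pups this age lose heat easily, so could separation, handling or DMSO account for the falls? They are kept warm, baseline follows 30 minutes of settling, and readings take seconds. The DMSO dose is about 0.5 ml/kg, which should cause little cooling. All groups share these conditions, so they cannot explain a drop that grows from 1.5 to 3.5°C with dose, and the vehicle group will measure any drift.

The response at 0.1 mg/kg leaves little room to resolve partial blockade. Going from 0.3 to 1 mg/kg adds only 0.5°C, so the top dose is near the plateau and would be harder for a competitive antagonist to overcome. The middle dose gives a clear 3°C fall, roughly 85% of the largest seen.

I will take 0.3 mg/kg forward and use the reading at which that group's mean fall is greatest relative to vehicle, before recovery begins. My rough expectation is about an hour after injection, with the exact reading fixed from this time course before the antagonist work starts.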